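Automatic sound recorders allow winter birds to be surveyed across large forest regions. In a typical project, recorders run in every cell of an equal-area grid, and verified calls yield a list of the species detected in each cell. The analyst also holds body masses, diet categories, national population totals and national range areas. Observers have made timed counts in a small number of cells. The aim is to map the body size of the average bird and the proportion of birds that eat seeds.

These recordings establish which species are present, but not how many individuals there are. In that respect they resemble stacked range maps, and the sensible starting point is the same: let every listed species contribute equally.

Dividing national population by range area appears to supply the missing numbers. However, a national average can be far from the density in any one cell, and a few wrongly large weights can control the result. Omitting abundance causes bias only to the extent that locally common species differ in their traits from locally rare ones. Where that difference is slight, borrowed densities mostly contribute error.

1. Compile each cell's list from winter recordings only, retaining species that have no population total.
2. Take logarithms of body mass and other skewed traits.
3. For S species with trait values t, calculate the mean as Σt/S. Divide the number of seed-eating species by S to obtain their proportion.
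4. Within each cell visited by observers, correlate log abundance with log mass and compare it among diets by analysis of variance. If seed eaters are much more numerous per species, equal weights will understate their share.
5. Reserve widely separated counted cells for testing. Calculate Σnt/Σn from the effort-corrected counts n, regress the mapped values on these, and report both R² and slope.
6. Repeat with abundance weights, comparing the two schemes on the same species. Switch only for a metric whose validation improves, as may happen for a particular diet group.

Expect the finished map to flatten real contrasts and understate the highest values. Agreement in species richness does not show that the trait values are right. The evidence for equal weighting comes from range maps, and recorders miss quiet species, so the last two steps are essential with this design. Wherever reliable local counts exist, use them directly.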